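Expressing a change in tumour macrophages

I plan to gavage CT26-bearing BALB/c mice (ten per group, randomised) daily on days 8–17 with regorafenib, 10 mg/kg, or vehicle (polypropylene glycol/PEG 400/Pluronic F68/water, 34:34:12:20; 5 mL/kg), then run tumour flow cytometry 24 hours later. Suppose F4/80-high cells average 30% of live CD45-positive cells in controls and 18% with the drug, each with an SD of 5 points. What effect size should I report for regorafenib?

Let's follow a macrophage from the mouse to our percentage. It starts as a monocyte or resident cell, and the glycols and surfactant we gavage could conceivably alter its recruitment or survival. But both groups receive the same roughly 0.1 mL daily, so any vehicle effect is already in our 30% baseline. To distort the comparison, the vehicle would need to interact with regorafenib strongly enough to explain much of a 12-point gap, and we have little reason to expect that.

Inside the tumour, our cell can stay, die or lower its F4/80 and slip out of the gate. Regorafenib inhibits CSF1R and VEGF receptors, so fewer mature macrophages is a plausible outcome, and a 24-hour wait is short for rebuilding that population. Next we digest, filter and stain, leaving some cells in undigested tissue and losing others on plastic or at the viability gate. Equal proportional losses largely preserve the comparison. We would need roughly halved macrophage recovery, relative to other leukocytes and only in treated tumours, to manufacture this result. That is unlikely with matched processing.

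Finally, we divide by all live CD45-positive cells, so an influx of other leukocytes could shrink our fraction. With macrophage numbers fixed, the others would have to nearly double. Some influx could contribute, which matters if we claim absolute depletion, for which we would need counts per gram. It leaves a statement about composition intact.

So we report that regorafenib lowered F4/80-high cells from 30% to 18% of live CD45-positive cells compared with vehicle, a fall of 12 percentage points, or 40% in relative terms. With ten mice per group, the standard error of the difference is 2.2 points, giving a 95% confidence interval of about 7 to 17 points. If we want a standardised effect too, Cohen's d is 2.4.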